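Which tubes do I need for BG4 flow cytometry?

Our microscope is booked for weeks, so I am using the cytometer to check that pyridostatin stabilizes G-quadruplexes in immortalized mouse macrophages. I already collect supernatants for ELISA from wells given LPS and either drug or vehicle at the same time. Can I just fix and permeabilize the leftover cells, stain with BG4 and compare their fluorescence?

Seed extra wells that never see LPS. Give half of them pyridostatin and half vehicle, matching your ELISA dose and timing. After staining, gate single cells and calculate mean BG4 fluorescence with drug divided by mean fluorescence with vehicle. Look for a value reliably above one across three separate experiments.

The leftover cells cannot settle this, because simultaneous or earlier LPS can wipe out the drug's BG4 shift on a cytometer just as it can under a microscope. You could get overlapping histograms from the very wells whose cytokines were suppressed.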